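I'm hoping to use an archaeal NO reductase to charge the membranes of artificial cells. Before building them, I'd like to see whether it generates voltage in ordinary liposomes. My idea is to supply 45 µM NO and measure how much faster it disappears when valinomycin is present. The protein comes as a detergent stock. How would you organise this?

Begin with that stock, where there is no voltage to release. Measure its rate alone, with solvent, and with valinomycin or CCCP at the doses you intend to use. Keep an ionophore that makes no difference. Valinomycin slows one quinol-dependent NO reductase in detergent while CCCP does not, although the evidence is slight and may not extend to your protein. It hasn't been shown to conceal coupling, since both speed that enzyme up similarly in liposomes.

Next, let separate liposome samples, with and without your chosen ionophore, use up all their NO. Find the concentration where turnover is fastest, read both slopes there, and divide uncoupled by coupled. With the enzyme I mentioned, high NO clearly restrains only the uncoupled liposomes. If yours is similar, reading at 45 µM could make you discard a useful protein.

For a ratio near 1, check for leaks using a co-reconstituted aa3-type oxidase and oxygen. Start building if the ratio repeatedly exceeds 1, survives a change of donor, and the stimulation is absent from non-electrogenic cytochrome c-dependent reductase vesicles at similar turnover on a shared donor.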